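Dear student,

A dab of yeast paste laced with Erwinia bacteria starts driving fly larvae away within minutes, provided that it rests on nutrient agar. On plain agar they stay. The bacteria probably need nutrients that yeast doesn't provide before they can make their repellent. More generally, apparently rich surroundings can lack the one thing needed for an ability to show itself.

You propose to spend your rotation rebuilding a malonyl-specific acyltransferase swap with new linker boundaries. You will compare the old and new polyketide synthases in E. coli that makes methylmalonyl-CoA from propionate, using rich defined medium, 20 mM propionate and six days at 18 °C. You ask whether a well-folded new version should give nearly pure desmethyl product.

You too are trusting a rich mixture to meet a particular need, and if it doesn't, good machinery will look broken. Your medium is the yeast paste, desmethyl product is the repellent, and the missing nourishment is malonyl-CoA. Here we know the shortage matters: propionate-fed cells can make mostly methyl product despite a malonyl-specific domain. Both versions may do so, sending you back to redesign perfectly good linkers.

Merely enriching the medium won't do in your case, as malonate alone has little effect. Put in matC and matB, encoding its importer and CoA ligase, and add 20 mM neutralised sodium malonate at induction. Keep the propionate for the other modules. The ratio can shift over a hundredfold, though you should still expect a mixture. Include controls without the genes and without malonate, measure both titres, and compare your linkers in the supplemented cultures.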